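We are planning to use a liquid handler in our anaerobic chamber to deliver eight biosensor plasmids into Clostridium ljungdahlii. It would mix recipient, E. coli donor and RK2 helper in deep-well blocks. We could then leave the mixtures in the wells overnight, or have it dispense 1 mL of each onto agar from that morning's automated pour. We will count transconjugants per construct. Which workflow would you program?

Program it to deliver about 100 µL of concentrated mixture per standard plate, and spread that on well-dried, anaerobic agar poured about two weeks before. Drop the overnight incubation in wells, because this mating fails in liquid. Your agar option loses transconjugants in two ways, through the same-day plates and through the 1 mL volume. Changing the dispense setting alone would leave the cost of fresh agar in place.

Run the plate pourer a fortnight early with rich medium containing no antibiotics. On mating day, wash the donor and helper and resuspend them together in 100–200 µL of anaerobic medium per construct. Have the robot combine that with the recipient pellet, loosened in its residual liquid, and distribute it over as many plates as needed. Reach the small volume by concentrating the cells, since only a few recipients per million typically acquire the plasmid and a scaled-down mating may give none.

Allow 12–20 hours at 37 °C in the chamber, letting the spread dry, before harvesting for selection. Book the pourer first and the liquid handler two weeks later.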